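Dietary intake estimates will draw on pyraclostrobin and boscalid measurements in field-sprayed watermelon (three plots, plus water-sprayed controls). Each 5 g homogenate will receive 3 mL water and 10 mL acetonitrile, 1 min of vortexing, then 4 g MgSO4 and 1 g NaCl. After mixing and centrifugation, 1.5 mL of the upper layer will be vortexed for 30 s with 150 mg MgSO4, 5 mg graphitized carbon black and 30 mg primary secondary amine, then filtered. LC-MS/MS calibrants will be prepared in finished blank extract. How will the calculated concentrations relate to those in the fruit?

If I imagine these intake estimates turning out wrong despite clean control fruit and a good calibration line, I have to look at what happens before the calibrants enter. Standards made in finished blank extract compensate for ion suppression, but they never undergo extraction or cleanup. Any fungicide lost in those steps would go unnoticed, and the results would read low.

Could it stay in the fruit or the aqueous layer? Watermelon is watery and almost fat-free, and both compounds are neutral and fairly lipophilic. Once the salts separate 10 mL of acetonitrile from roughly 7.5 mL of water, both should strongly favour the upper layer. Field residues on rind can be slower to extract than a fresh spike, but with a fine homogenate and two mixing steps I expect little to remain.

The carbon deserves more thought, because it retains flat aromatic molecules, and both fungicides contain several aromatic rings. However, boscalid has a twisted biphenyl and pyraclostrobin has a flexible linker, so neither resembles the rigid, planar compounds that suffer most. The dose is also modest, at about 3.3 mg per mL of extract. I would need losses approaching 30% to regard the method as unsuitable, and my rough expectation at that loading is nearer 10% or less. Primary secondary amine mainly removes acids and sugars, and should hold little of either compound. A blank homogenate spiked before extraction, as in ordinary validation, would put a number on these losses.

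I therefore expect the calculated concentrations to be close to those in the sampled fruit, perhaps slightly low, with recoveries of roughly 85 to 100%. The extract represents about 0.5 g of fruit per mL, so I would multiply mg/L by two to obtain mg/kg, with no correction for the added water. The procedure is suitable as planned.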